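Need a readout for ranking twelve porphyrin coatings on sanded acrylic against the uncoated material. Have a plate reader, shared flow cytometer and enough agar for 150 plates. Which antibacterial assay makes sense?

I'd use a droplet assay on coupons, rank by regrowth in the plate reader, and confirm the best three by colony counts. Regrowth captures several logs of killing without using agar.

Put 50 µL of washed cells in PBS, at about 10^7 CFU/mL, on each coupon. S. aureus is a sensitive starting organism. Add a clear cover film so that roughness doesn't change the spreading, and illuminate in a cool, humid chamber. Pilot 10, 30 and 60 minutes to find a dose that separates the coatings. Include uncoated sanded acrylic and dark duplicates of everything, with three independent cultures.

Vortex each coupon and film in 2 mL PBS, transfer 20 µL into 180 µL broth, and read OD600 every ten minutes overnight. Convert time to a fixed OD into apparent survival using a tenfold dilution series of untreated cells. Check recovery from unlit coupons first, both coated and uncoated, because cells lodged in scratches can look like kill.

Score each coating as log10(dark survivors / lit survivors), then subtract the same score for uncoated acrylic. Bare sanded acrylic may hold cells that a coated surface doesn't, even a hydrophobic one, so subtracting its whole loss can understate killing.

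Injured cells restart slowly, so regrowth can overstate killing. Confirm by spotting 10 µL dilutions, one sample per plate. Three finalists plus the control, light and dark, in triplicate take 24 plates.

If you only need one round, spot plating all thirteen materials this way takes 78 plates and is simpler. I'd skip cytometry, since membrane stains track photodynamic killing unreliably.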